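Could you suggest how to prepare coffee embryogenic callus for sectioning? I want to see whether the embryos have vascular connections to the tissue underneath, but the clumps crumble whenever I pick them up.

I'd encase the clumps in agarose before fixing, then embed in resin. Drip 2 to 3% low-melting agarose at about 35 °C over them on the plate, let it set, and cut out a 3 to 5 mm block including the medium underneath, so you never touch the callus.

- Fix in FAA or buffered 4% paraformaldehyde in a fume hood, with 15 minutes of gentle vacuum, then leave overnight at 4 °C.
- Dehydrate through graded ethanol to 100%, about an hour per step, starting at 50% after FAA or 30% after paraformaldehyde.
- Infiltrate with Technovit 7100 for two to three days, then embed with the embryo's long axis parallel to the cutting face.
- Cut serial 5 µm sections and stain with 0.05% toluidine blue for about a minute.

Paraffin sections at 8 to 10 µm also work and give convenient ribbons, though with more shrinkage. A little eosin in the last ethanol step makes pale clumps easier to orient.

Choose torpedo or cotyledonary embryos, where the procambium is clear, and keep every section through the attachment point, because a single section can miss a connection. A somatic embryo should have procambium ending at its own root pole, whereas a shoot has strands continuing into the tissue below.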